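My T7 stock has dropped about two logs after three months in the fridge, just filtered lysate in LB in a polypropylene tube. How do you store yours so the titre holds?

I'd keep T7 at 4 °C in SM buffer (50 mM Tris pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate, 0.01% gelatin), concentrated and in glass. Two logs is more than I'd expect, and adsorption to polypropylene or instability in spent LB could both contribute.

Retitre on a fresh host culture first, then regrow from a plaque. Harvest as soon as the culture clears, add NaCl to 0.5 M, spin and filter. Precipitate with 10% PEG 8000 overnight in the cold and resuspend in SM, aiming for at least 10¹⁰ PFU/mL. For a quicker option, just keep the salted, filtered lysate in glass.

Freeze single-use backups at −80 °C in about 15% glycerol, and titre one after thawing so you know what recovery to expect.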